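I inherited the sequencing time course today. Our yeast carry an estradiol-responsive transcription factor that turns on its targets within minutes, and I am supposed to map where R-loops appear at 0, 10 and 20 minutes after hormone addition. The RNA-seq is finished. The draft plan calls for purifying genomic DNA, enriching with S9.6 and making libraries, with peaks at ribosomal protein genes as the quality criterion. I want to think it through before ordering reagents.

What would an empty track at a target mean? The sequencer only sees what survives the prep. Hybrids at abruptly activated genes can escape S9.6 detection, probably by coming apart during extraction and digestion. I could get beautiful ribosomal protein peaks and still lose what I came for.

I need to capture them inside the cell, so I'll use R-ChIP. I'll introduce FLAG-tagged RNase H1 and, at every time point, put formaldehyde straight into the culture at 1% for ten minutes before any spin. Then I'll quench with glycine, break the cells, sonicate, collect on anti-FLAG beads, undo the crosslinks and sequence both bound and input DNA.

Busy genes attract false ChIP peaks, so an empty-vector strain gets the same hormone series. I'll call a target only if it gains signal after estradiol and beats both that strain and intergenic background.

There is little direct evidence on how widely this outperforms DRIP, so I'll pilot both by qPCR first. I'll also label the tracks as RNase H1 occupancy, remembering that extra active enzyme may erase some hybrids.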